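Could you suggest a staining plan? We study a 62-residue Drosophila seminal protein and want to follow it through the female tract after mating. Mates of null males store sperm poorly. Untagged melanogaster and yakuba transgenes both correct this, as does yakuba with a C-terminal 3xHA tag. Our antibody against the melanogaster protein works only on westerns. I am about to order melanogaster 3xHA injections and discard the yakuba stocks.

Keep the tagged yakuba stock. Interchangeable proteins can differ in tag tolerance, so your new fusion could be completely inactive even if it reaches the storage organs. Inject a single-HA version and another insertion position alongside it. Compare sperm storage for each against wild-type, null and untagged rescue males, and stain using a fusion that rescues. If none does, image tagged yakuba and report it as a surrogate. Either way, check the location by blotting dissected tract regions from females mated to wild-type males, with markers for each region and for cross-contamination.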